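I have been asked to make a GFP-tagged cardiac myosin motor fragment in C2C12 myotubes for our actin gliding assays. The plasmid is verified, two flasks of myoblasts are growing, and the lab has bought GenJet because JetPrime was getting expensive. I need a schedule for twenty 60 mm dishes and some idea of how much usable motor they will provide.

My yield depends on fusion, so I will transfect attached cells. The supplier's suspension procedure leaves many cells rounded and produces few myotubes.

I will seed 600,000 cells per dish and wait for about 95% confluence. Each dish needs 5 µg DNA and 20 µL GenJet, left in 500 µL serum-free DMEM for 15 minutes at room temperature. I will swap the culture medium for another 500 µL serum-free DMEM and drip on the complexes. After 20 minutes at 37°C, I will add 5 mL warm growth medium.

Differentiation starts 3.5 hours later, with a PBS rinse and 5 mL DMEM containing 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. I will feed daily until harvest on day 7.

I can budget for roughly 5 µg altogether, but that estimate is shaky enough to warrant a pilot purification. Perhaps half the motors will be inactive, so I will allow for two rounds of pelleting with actin and ATP.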